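A treatment that has been going on for a while often does less than it did at first. Two things I've been reading share this pattern, though not necessarily a mechanism.

Dividing lung cells given fresh chromate for weeks can settle at an internal chromium level well below that of the first day. Nobody knows why. Their growth stays poor, so their appearance gives no hint that the burden has dropped.

In flies tested for seizures with progressively stronger pulses, the mild early pulses apparently blunt the later ones, perhaps by using up synaptic vesicles. A susceptible strain can then be recorded as resistant because of what it has already received.

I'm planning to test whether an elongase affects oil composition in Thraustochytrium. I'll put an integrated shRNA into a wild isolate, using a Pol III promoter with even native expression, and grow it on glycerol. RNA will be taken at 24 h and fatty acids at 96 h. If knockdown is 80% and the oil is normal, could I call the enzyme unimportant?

My RNA value is the equivalent of first-day chromium, and apparently indifferent cells could be my falsely resistant flies. Should the transcript recover while oil is being laid down, I'd dismiss an enzyme that I had only briefly suppressed.

So I couldn't conclude that yet. In the related Schizochytrium, shRNA knockdown ebbs during culture even when the promoter's native transcript is flat, possibly because an amplifying RNA-dependent RNA polymerase is missing. Early values there get a tentative discount of around 20%, the amount that adding the enzyme restores at 96 h. For my species this justifies suspicion, but no numerical correction. I'll search its genome for the polymerase and assay three transformants against the parent at 24, 60 and 96 h. I'll interpret the oil against the knockdown actually present during production.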